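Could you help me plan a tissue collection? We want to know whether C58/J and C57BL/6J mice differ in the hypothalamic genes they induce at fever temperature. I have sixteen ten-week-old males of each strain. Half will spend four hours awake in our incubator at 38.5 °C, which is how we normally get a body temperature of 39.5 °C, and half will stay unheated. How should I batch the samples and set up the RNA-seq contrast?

As planned, your gene list would confuse strain with severity of heating. Air at 38.5 °C suits C57BL/6J but drives C58/J past 40 °C, although they are cooler at rest. They need only about 33.5 °C. No statistical contrast can repair that, so settle the exposure first.

Implant transponders at least three days ahead and try two or three spare C58/J at 33.5 °C. That figure comes from one laboratory and needs confirming in your incubator. Scan every five minutes until readings settle, then at least every twenty. Add 0.5–1 °C only if they level off below target, and turn the heat down if any mouse nears 40 °C. Agree removal rules with your veterinarian, such as cooling any animal that is distressed or reaches 40.5 °C. Proceed once each mouse holds 39–40 °C for four hours.

Then heat each strain at its own setting, recording body temperatures throughout. Collect tissue at a fixed interval, balance all four groups across extraction and library batches, and test the strain-by-heating interaction. Report both incubator settings.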